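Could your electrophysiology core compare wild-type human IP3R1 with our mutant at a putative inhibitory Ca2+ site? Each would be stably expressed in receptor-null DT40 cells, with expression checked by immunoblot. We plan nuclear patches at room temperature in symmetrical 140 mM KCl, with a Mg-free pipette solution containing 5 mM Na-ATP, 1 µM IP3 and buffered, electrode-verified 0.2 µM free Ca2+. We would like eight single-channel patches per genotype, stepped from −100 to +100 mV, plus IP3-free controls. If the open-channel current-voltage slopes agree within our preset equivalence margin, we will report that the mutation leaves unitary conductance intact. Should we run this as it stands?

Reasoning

What could separate these genotypes apart from the pore? Expression might differ, but that changes the number of channels per patch, not the current through one. The null background also rules out mixed tetramers with native subunits.

Could altered gating distort the comparison? The mutation may well change open probability. But the slope comes from open-channel amplitudes, so time spent closed does not enter it. Very brief openings could be clipped by the filter. These channels carry large currents, though, and ordinary analysis of fully resolved openings handles that.

Will there be enough openings? I expect so. This combination of IP3, ATP and 0.2 µM calcium supports IP3R1 activity. Does it matter that the calcium is below the usual inhibitory range? It would for a claim about inhibition. Your claim concerns conductance alone.

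Are the solutions hiding anything? Magnesium lowers the potassium conductance of this channel, but you have left it out of the pipette. ATP binds calcium, but you verify the free level by electrode. The ATP salt adds some permeant sodium, which may shift the reversal potential slightly. Both genotypes see the same addition, so I expect no meaningful bias between their slopes.

Could a native nuclear channel be mistaken for the receptor? The IP3-free controls and the receptor's large conductance make that unlikely. Are eight patches enough? Unitary slopes over this voltage range are usually precise. If they are noisy, the confidence interval on the difference will overrun your preset margin, and you will not claim equivalence.

Yes, I would run it as it stands. I am confident that it is a fair test of unitary potassium conductance under these conditions.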